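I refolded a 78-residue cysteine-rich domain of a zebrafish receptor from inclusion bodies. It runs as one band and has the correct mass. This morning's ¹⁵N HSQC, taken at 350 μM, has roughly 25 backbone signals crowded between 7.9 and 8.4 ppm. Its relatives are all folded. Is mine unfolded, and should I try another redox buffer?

First rerun the spectrum at about 20 μM, titrating in CHAPS to about 10 mM without changing pH or temperature. Use many more scans. A folded domain that aggregates loses its core signals and can look just like yours, despite a clean gel and mass. If dispersed peaks appear and the count approaches residues minus prolines minus one, keep the batch. Evidence for this remedy is slim, so cross-check size by gel filtration. Since CHAPS might block interactions, also run any binding test without it, watching the labeled partner's peaks.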